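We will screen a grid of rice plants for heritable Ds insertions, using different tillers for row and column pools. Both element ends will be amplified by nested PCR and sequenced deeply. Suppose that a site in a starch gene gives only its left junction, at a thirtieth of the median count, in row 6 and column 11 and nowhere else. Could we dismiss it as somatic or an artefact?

No. That judgement would rank one sequence against others after amplification. Templates that copy badly come out faint or missing every time, however plentiful they were. Gene copy assays show this when a variant under a primer hides one copy, giving a beautifully repeatable undercount.

Your right junction could be hidden too, and the left merely inefficient, so you might throw away a good starch mutant.

In maize transposon PCR, recovery differs hugely between junctions, even within one insertion, while remaining similar for that insertion across pools. Rice Ds may well behave likewise, but that needs checking. Your strongest evidence is the appearance of one site in separately sampled tillers, which a late somatic event should not produce.

Confirm that the reads contain Ds sequence beyond the primer and exceed background in unrelated pools. Then provisionally call the insertion germinal in the plant at that intersection, and genotype its progeny for the left junction. Apply the same rule throughout, requiring both axes but neither a second end nor an average count.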